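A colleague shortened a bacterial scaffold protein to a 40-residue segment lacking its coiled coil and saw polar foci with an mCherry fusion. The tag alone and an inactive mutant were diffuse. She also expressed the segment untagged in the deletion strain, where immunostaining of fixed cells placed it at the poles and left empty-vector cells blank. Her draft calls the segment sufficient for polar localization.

Her conclusion stands. When mCherry foci are the only evidence, weak association of the tag may be replacing a lost coiled coil, even with diffuse controls. One would then compare monomeric and dimerizing versions of the same GFP. Her segment, however, also reaches the poles with no fluorescent protein attached, so its localization cannot depend on mCherry pairing. She should show the immunostaining beside the fusion images and keep the sentence as written, without building any more constructs.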